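A microbiologist who sees one band on a pulsed-field gel naturally assumes one plasmid. Yet a large circular plasmid, once opened by a nuclease, can run alongside a linear plasmid of similar size. Sequencing and specific probes reveal both. Any method that sorts by size will merge different molecules that happen to measure the same.

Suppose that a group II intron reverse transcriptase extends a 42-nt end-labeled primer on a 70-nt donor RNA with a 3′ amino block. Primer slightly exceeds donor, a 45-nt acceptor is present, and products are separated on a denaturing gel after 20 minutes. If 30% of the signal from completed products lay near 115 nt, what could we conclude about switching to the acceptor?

Length is again the only evidence of identity, so anything else of that length will be credited to the expected molecule. The donor–acceptor cDNA corresponds to the visible linear plasmid, and cDNAs lacking acceptor correspond to the hidden circle.

They arise from side reactions of the enzyme. Despite the block, it can jump to another donor, entering internally or at the end. Free primer can also apparently start directly at a template's end, which here would give about 112 nt without any switch. Reading the band as 30% acceptor switching would therefore risk overstating it.

Run a no-acceptor lane and inspect it near 115 nt. Then excise every longer region from the complete reaction and sequence about 100 independent molecules from each, using amplification that does not require acceptor sequence. Credit each region only with the share of reads in which a properly primed, complete donor copy continues into acceptor. Until then, report the whole longer-product fraction as an upper bound.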